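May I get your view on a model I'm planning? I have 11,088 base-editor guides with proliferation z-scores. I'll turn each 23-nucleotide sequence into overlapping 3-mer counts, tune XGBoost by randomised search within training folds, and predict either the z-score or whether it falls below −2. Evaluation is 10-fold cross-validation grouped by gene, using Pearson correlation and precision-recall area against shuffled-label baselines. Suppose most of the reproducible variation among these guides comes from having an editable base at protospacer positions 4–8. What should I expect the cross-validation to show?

The assumed signal depends on where a base sits, whereas 3-mer counts record how often each motif occurs. An editable base at position 6 and one at position 15 contribute identically when their neighbours match. Overlaps retain indirect clues about order, but boosted trees are unlikely to reconstruct position from 64 counts.

Some signal survives because guides rich in the editable base are more likely to have one in the window. For roughly independent bases, five positions out of 23 give a correlation between window count and total count of about the square root of 5/23, or 0.47. The counts therefore recover only about a fifth of the window-driven variance, and less if simple presence is what matters. If a position-aware model reached a correlation of 0.6, counts would reach roughly 0.2 to 0.3, perhaps slightly more with help from general composition. This loss affects the dominant signal, and tuning cannot restore it.

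Cross-validation should thus show a weak correlation that nevertheless exceeds the shuffled baseline, with a precision-recall area only modestly above the fraction of guides below −2. Grouping by gene makes this a fair assessment of the model, but the result would substantially understate how predictable the guides are from sequence. The remedy is to one-hot encode each position, or add editable-base indicators and neighbouring bases for positions 4–8, and compare on the same folds. Even a single feature counting editable bases in that window will probably beat the tuned 3-mer model.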